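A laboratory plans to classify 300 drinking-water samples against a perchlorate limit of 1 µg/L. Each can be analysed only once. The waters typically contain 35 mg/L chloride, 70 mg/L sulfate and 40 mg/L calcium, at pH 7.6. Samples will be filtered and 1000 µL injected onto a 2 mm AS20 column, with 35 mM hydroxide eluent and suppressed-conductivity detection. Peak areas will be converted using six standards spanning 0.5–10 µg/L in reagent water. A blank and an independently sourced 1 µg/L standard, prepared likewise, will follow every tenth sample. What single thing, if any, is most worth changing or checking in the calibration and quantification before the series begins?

I need the result to be unbiased at 1 µg/L, since that is where classifications flip. The standards bracket the limit, and the independent standard checks both stock accuracy and drift. An unweighted fit could be pulled by the top points, but over a twentyfold range any serious error would show in that check. Blanks cover contamination and persistent carryover.

All of this assumes that perchlorate gives the same area in drinking water as in reagent water, and nothing in the sequence tests that. Chloride contributes about 1 meq/L and sulfate about 1.5, with some bicarbonate besides. A 1 mL injection therefore loads roughly 3 to 4 µeq. From memory, the column capacity is several tens of microequivalents, so I don't expect gross overload, and strongly retained perchlorate should still focus reasonably well.

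But perchlorate at the limit is only 10 nM, and sulfate exceeds it about seventy-thousandfold on a molar basis. Even the far tail of the matrix peak could be comparable to my signal. A small, slightly broadened peak on that sloping baseline can lose area to the integrator, while the clean standard integrates perfectly. Some laboratories have found such a loss in ordinary drinking water, though others have not. If the loss were, say, 20%, a sample at 1.2 µg/L would pass, and every control would look fine. Calcium might gradually foul the column or suppressor, but the recurring standard should reveal that deterioration. It cannot reveal a bias that occurs only during sample injections.

I can't establish the size of that bias from the composition, and with one analysis per sample I can't go back and spike the borderline ones. A synthetic water would answer the question without consuming any.

The risk most worth checking is therefore matrix-dependent recovery at the limit. Before starting, I would run replicates of water matching the upper expected ion concentrations, including bicarbonate, unspiked and spiked at 1 µg/L, through the same filtration and integration. If recovery matches reagent water within its precision, I would keep the calibration. Otherwise I would prepare the calibrants and recurring check in that matrix.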